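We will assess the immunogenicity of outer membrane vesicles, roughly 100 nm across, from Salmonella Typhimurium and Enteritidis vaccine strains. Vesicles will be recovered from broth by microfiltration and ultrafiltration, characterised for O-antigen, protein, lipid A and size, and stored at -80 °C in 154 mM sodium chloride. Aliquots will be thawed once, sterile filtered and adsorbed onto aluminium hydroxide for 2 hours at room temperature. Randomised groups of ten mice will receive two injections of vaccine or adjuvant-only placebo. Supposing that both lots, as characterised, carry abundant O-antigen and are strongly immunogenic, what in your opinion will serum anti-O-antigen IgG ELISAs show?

Frozen storage, sterile filtration and alum adsorption are procedures established largely on soluble protein antigens. They assume that the antigen survives thawing, passes the filter and remains recognisable after formulation, so the question is whether vesicles share those properties.

Freezing without a cryoprotectant concentrates salt and could rupture or aggregate vesicles, making the injected material differ from the characterised lot. However, outer membrane vesicles are robust, LPS-rich particles that generally tolerate a single thaw from -80 °C. O-antigen is also a surface polysaccharide anchored through lipid A, so its epitopes need neither an intact lumen nor a delicate protein fold. Broken vesicles would still present it together with the proteins that recruit T-cell help. The freezing also precedes adsorption, so the familiar freeze damage to aluminium gels does not apply.

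Filtration is where aggregation could actually cost dose. Particles of roughly 100 nm pass a 0.22 µm membrane, whereas large clumps do not. Erasing the response to a strongly immunogenic preparation would require losing nearly all of it, and modest losses are much more likely after one thaw of these hydrophilic, polysaccharide-coated particles. Measuring O-antigen in the filtrate would confirm the delivered dose.

Adsorption relies largely on negative charge and phosphate groups, both of which the vesicles supply. Unbuffered saline contributes no competing phosphate, and any unbound vesicles would still be injected and remain immunogenic.

The ELISAs should therefore show strong IgG responses to the homologous O-antigen in both vaccine groups, rising after the second injection and probably reaching roughly a hundredfold or more above placebo, which should remain near baseline. Typhimurium vesicles should elicit mainly O:4 reactivity, with O:5 if expressed, and Enteritidis vesicles mainly O:9 reactivity. Weaker cross-reactivity through shared determinants such as O:12 is possible.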